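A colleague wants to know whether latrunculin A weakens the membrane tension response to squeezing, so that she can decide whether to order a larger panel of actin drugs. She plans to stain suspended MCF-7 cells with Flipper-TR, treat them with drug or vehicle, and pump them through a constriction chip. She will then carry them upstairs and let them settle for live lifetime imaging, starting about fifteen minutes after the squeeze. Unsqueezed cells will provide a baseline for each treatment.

The trip upstairs undermines the drug comparison. In these cells, compression lengthens the lifetime by roughly a tenth with fixation at one minute, and the rise is gone with fixation ten minutes later. Her schedule risks comparing two recovered populations.

She should fix beside the chip, since the fixed lifetime probably reflects tension at the moment of fixing. First, she should put live-stained cells in 1× and 0.5× PBS, with and without drug, and image half of each sample live while fixing the other half. The diluted samples must read longer both ways.

If they do, she should fix drug and vehicle aliquots unsqueezed, one minute after squeezing and ten minutes after that. Each gets 4% paraformaldehyde for 15 minutes at room temperature and two PBS rinses. She should image the equatorial membrane, fit two exponentials and keep the component with most photons. Dividing each squeezed value by its own fixed, unsqueezed control gives the relative response.

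She should hold the order until she has compared those one-minute ratios between drug and vehicle.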